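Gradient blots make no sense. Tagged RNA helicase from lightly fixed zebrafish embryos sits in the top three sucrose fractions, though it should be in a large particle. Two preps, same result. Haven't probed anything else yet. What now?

Most likely the helicase is falling off, since helicases often bind transiently and light fixation may not hold them.

1. Probe the same fractions for a core particle subunit and a ribosomal protein. If the ribosomes are also on top, check the gradient and spin. If only the particle is, suspect breakdown or too short a run, and check RNA integrity.
2. If the particle sediments properly, dechorionate and try 0.1, 0.3 and 1% fresh formaldehyde for 10 minutes. Lyse cold with magnesium and RNase inhibitor.
3. If the helicase stays on top, suspect overexpression or the tag. Compare with endogenous protein, express less or move the tag, and check that your band is full length.

Blot the pellet too, as crosslinked particles can be lost during clearing. Failing that, test association by co-immunoprecipitation.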